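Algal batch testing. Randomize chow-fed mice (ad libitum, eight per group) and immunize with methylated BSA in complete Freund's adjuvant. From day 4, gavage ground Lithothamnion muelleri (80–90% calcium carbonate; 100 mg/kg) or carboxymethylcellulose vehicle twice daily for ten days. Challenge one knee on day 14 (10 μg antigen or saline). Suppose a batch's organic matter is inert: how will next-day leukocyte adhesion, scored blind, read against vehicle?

If the organic matter is inert, what still separates your groups is the mineral, because carboxymethylcellulose does not match the calcium carbonate. Calcium can influence immune and vascular function, so the size of that addition matters. A 25 g mouse receives 2.5 mg of alga per dose, or 5 mg daily. That contains a little over 4 mg of carbonate, or roughly 1.7 mg of calcium. The same mouse eats roughly 3 to 4 g of chow containing about 1% calcium, which supplies 30 to 40 mg daily. You are adding around 5%, comparable to ordinary variation in food intake, in an animal that tightly regulates its blood calcium. An effect on adhesion would plausibly require a severalfold change in intake or a deficient starting diet, and you have neither.

The carbonate also arrives as a bolus of alkali that the controls do not get. Each dose can neutralize roughly 40 microequivalents of acid, enough to raise stomach pH briefly. However, that is modest beside the daily mineral load from chow, and the kidneys and lungs readily compensate. It is unlikely to alter either the developing immunity or the synovial endothelium on the day after challenge.

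Repeated gavage could itself dampen inflammation through stress, but that should cancel, since both groups receive the same handling on the same schedule. A few milligrams of fine powder in the same volume should add little irritation or satiety.

Expect leukocyte adhesion with an inert batch to be about the same as with vehicle. Both groups should show a clear increase in antigen-challenged knees and low adhesion in saline-injected knees. The mineral alone is unlikely to make an inactive batch look protective, so your vehicle comparison is adequate for this test.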